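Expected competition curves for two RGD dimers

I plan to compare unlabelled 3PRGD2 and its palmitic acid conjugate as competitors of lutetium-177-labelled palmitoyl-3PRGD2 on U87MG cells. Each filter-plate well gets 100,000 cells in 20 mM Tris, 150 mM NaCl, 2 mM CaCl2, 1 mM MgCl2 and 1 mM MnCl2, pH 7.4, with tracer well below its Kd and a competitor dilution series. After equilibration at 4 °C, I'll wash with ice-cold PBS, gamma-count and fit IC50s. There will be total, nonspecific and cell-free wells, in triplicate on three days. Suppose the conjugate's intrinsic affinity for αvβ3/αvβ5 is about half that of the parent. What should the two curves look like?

Let's follow a conjugate molecule into the well. In blood, albumin would grab its tail and lower its free concentration. Here it meets essentially none, which suits us, because we want receptor affinity. Albumin would matter for predicting behaviour in plasma, but its absence doesn't distort this comparison.

Next it meets plastic, filter and membranes, where its tail could stick. Losing half would turn a twofold shift into fourfold, while membrane anchoring could help it find integrin. But we have only roughly micromolar cell-surface lipid, and one chain on a bulky, PEGylated, water-loving peptide is a modest anchor. At nanomolar concentrations, micelles are unlikely too. We'd expect small effects, and our cell-free and nonspecific wells will reveal serious sticking.

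Now it binds. The cell is cold, so it barely internalises anything, and manganese keeps its integrins receptive throughout the wait. Then PBS arrives without divalent cations. Could the tracer let go? A bound dimer should mostly survive a quick, cold wash, and since both curves use the same tracer, equal fractional losses leave the midpoints unchanged.

So we should draw two roughly parallel, descending sigmoids against log concentration, with the same top and about the same nonspecific floor. With tracer well below its Kd, each IC50 approximates Ki. The conjugate's curve should sit about 0.3 log units to the right, with an IC50 about twice the parent's.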